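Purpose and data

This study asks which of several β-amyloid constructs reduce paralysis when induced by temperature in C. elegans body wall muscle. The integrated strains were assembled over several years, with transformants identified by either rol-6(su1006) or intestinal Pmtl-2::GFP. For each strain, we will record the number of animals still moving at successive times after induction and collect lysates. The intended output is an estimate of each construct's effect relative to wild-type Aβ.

The customary analysis compares every strain with a single wild-type Aβ control, which in this collection would mix construct effects with marker effects. Rollers paralyze later than GFP-marked animals bearing the same construct, in spite of their abnormal gait. A GFP control would thus flatter Roller strains, while a Roller control could conceal protection in GFP strains.

Our governing rule is that construct effects are estimated only between strains sharing a marker.

1. Assign references. Each strain will be paired with one expressing wild-type Aβ with the same marker and temperature-sensitive smg-1 background. Marker-only animals do not qualify. An unpaired strain will wait until its reference exists.
2. Set a schedule for each marker. Pilots will use synchronized third-stage larvae shifted from 16°C to 25°C. Scoring will begin after 12 to 18 hours, at the early end for GFP strains, and recur every two hours.
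3. Replicate. There will be at least three runs, each with three populations and more than 100 worms in total per genotype.
4. Estimate effects. From plots of the fraction not paralyzed, we will read the halfway time, T50, and compute T50(test) minus T50(matched reference) within runs.
5. Describe the marker gap. We will report T50(Roller) minus T50(GFP) for wild-type Aβ, expecting a positive value. Prior evidence is limited to a few strains from one laboratory, and integration site or copy number may contribute, so this value will never be used to adjust other strains.
6. Check expression. Immunoblots at about 24 hours will give summed monomer and oligomer signal per lane, normalized to loading, to identify delays that low expression could explain.
7. Confirm key findings. Where feasible, an independent pair with the other marker will be tested. We will require the same direction of effect, although absolute times may differ.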